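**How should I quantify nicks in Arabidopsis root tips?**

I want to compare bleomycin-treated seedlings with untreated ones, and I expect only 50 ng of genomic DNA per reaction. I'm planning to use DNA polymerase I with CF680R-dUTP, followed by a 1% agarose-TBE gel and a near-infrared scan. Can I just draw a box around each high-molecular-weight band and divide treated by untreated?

**Best answer**

That quick ratio would tend to understate the change, because your boxes would include fluorescence the polymerase never put there. CF680R-dUTP consistently brings along impurities, some of which comigrate with DNA on these gels. Even a sharp band far from the free nucleotide is no proof of incorporation. This comes from limited bench experience, and the impurities' contribution isn't established, so there is no standard percentage to subtract.

The most useful change is to clean up before loading. Here is how I would do the whole experiment.

1. Keep CF680R. After cleanup it gives roughly 14 times the signal of Atto680, which makes it the first choice to try below 100 ng.
2. Alongside your samples, set up two reactions containing DNA and the same amount of dye, but no polymerase. Repeat this whenever you change dye batch.
3. Stop all the reactions. Keep one of those controls unpurified, and pass the other, along with every sample, through P30 gel-filtration spin columns.
4. Load both controls next to your weakest sample, probably the untreated roots. Fluorescence at or near the DNA in the unpurified lane shows the batch's background. The purified lane shows what remains after cleanup.
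5. Scan at 700 nm before staining for DNA. Divide each band's fluorescence by its stain signal, so that uneven column recovery doesn't look like a difference in damage.
6. Divide the normalized treated value by the normalized untreated value, and report it as a relative level.
7. Label mixtures of heavily nicked and untreated DNA to check that signal rises linearly with the damaged fraction.

If the purified control still has a band, try another batch or dye and repeat the check. If it is clear and your untreated roots stand above background, go ahead with the comparison, keeping the column in every run.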